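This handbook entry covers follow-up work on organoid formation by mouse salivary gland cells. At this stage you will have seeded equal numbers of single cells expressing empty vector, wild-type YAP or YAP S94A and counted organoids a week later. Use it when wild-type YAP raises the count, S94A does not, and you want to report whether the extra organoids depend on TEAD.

1. Deplete all expressed TEADs together in vector and wild-type YAP cells, alongside control shRNA. S94A cannot settle the question, because it also weakens association with serum response factor and can abolish responses that TEAD depletion increases.
2. Confirm that Cyr61 and Ankrd1 fall, since the test is otherwise uninformative.
3. Subtract vector counts from YAP counts within each background to isolate YAP's effect.
4. Divide the knockdown effect by the control effect to see how much survives. Roughly zero in healthy cultures supports dependence, while roughly one or more argues against it.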